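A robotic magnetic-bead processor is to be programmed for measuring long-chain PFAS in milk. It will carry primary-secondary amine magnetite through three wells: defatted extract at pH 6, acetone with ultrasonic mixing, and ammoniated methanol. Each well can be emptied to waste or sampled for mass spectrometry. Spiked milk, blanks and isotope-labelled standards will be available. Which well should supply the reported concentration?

Every loaded molecule ends up somewhere:

Loaded = unbound + acetone + basic eluate + unrecovered.

Sampling only the last well assumes that the acetone term is negligible. However, brief sonication in plain acetone elutes these compounds, as acetonitrile and methanol also do. Complete release is not established.

Labels added beforehand compensate for losses and hide them. Therefore, run spiked milk and a blank, keep all three liquids, and add labels after collection. Divide each blank-corrected amount by the spike loaded.

Trace large missing or unbound shares first. Otherwise, analyse the acetone, including the basic well if it holds much.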